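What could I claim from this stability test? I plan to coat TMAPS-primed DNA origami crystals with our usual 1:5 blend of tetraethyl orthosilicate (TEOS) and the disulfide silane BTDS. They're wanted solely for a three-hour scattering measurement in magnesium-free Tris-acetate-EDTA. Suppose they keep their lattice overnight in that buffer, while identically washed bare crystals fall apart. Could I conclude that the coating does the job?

Best answer: Leftover magnesium would be the standard objection, but the collapse of your bare controls would answer it. I also notice two precursors feeding one coating. The speedier of such a pair can govern the product even when scarce, probably by forming its network first. TEOS can thereby make a BTDS-rich recipe resistant to glutathione. Labs differ on this, so anyone claiming degradability should check it directly.

Your crystals, though, only have to survive the measurement. TEOS may well dominate their shell, but you would have observed protection directly, whichever silane provided it.

So yes, you could conclude that the coating protects them in that buffer for long enough. Keep your recipe, report 1:5 as the ratio added, and go on to the scattering run.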